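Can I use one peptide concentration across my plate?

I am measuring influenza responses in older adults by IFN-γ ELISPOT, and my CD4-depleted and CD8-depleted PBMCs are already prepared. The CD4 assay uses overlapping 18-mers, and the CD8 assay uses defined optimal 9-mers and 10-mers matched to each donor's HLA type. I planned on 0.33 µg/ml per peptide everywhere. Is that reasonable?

Yes, go ahead. A common dose causes trouble when both subsets are tested with long peptides. CD8 cells need around 3 µg/ml of an 18-mer, while CD4 cells seem to do better with about a tenth of that.

Your CD8 wells contain optimal short epitopes, which bind class I directly and generally remain active at low concentrations. Your only 18-mers go to the CD4 assay, where the low dose is already appropriate. Use 0.33 µg/ml throughout, match the DMSO in your negative controls, and read the background-subtracted counts as you normally would.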